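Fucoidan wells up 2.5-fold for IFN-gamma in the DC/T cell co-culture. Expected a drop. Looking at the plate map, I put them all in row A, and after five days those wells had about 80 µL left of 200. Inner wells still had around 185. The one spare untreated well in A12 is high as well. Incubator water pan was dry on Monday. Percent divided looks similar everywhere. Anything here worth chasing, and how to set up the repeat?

This is evaporation, with nothing to chase. Going from 185 to 80 µL concentrates the medium about 2.3-fold, nearly your whole effect, and untreated A12 is high too. Similar division fits. Corrected for volume, there's no obvious drop either, but wells that dry can't tell you whether fucoidan inhibits.

For the repeat, use only the inner 60 wells, fill the perimeter with 200 µL PBS, and scatter treated and untreated triplicates across rows. Refill the water pan, check it midway, and record volumes at harvest, flagging losses above about 10 to 15%. Fucoidan can itself mature DCs, so include DC-only wells with and without it and check CD86.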